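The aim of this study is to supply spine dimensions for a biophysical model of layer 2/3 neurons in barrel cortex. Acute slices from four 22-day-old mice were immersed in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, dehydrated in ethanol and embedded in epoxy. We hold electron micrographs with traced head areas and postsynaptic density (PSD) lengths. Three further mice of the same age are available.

Heads and PSDs will be calibrated independently, because this protocol can reduce head size without altering PSDs. Raw geometry could overstate calcium concentration changes nearly twofold, while a common scale factor would exaggerate synaptic conductances.

Tissue from each additional mouse will be allocated to both our chemical protocol and high-pressure freezing within minutes of dissection, followed by freeze-substitution. Layer, resin and cutting orientation will be matched. We will trace about 300 random profiles per condition, requiring a PSD, an apposed vesicle-filled bouton and no mitochondria.

We will select the multiplier k on fixed head areas that minimizes χ² against the frozen distribution. Assuming isotropy, diameters will scale by √k and volumes by (√k)³. PSD lengths will receive their own comparison. Until then, the working factors will be 1.22 for head diameter, 1.81 for head volume and 1 for PSDs.

Because support for these defaults is limited and inconsistent, we will verify overlap across the full size range, examine agreement between mice, and report model predictions with and without adjustment.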